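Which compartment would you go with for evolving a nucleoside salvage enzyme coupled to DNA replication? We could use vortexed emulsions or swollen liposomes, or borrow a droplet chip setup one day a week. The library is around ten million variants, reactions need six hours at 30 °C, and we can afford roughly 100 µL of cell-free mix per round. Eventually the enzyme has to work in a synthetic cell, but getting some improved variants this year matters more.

I'd go with vortexed emulsions. They put nearly all of your 100 µL into compartments, take minutes to make and let you run a round whenever you like. Swollen liposomes typically leave most of the mix and the library outside, which is hard to justify when improved variants are the priority.

The numbers suit emulsions too. At 10 µm diameter, 100 µL gives about 200 million droplets. Loading 0.2 templates per droplet, roughly 0.6 pM, covers your library about fourfold. Vortexing gives a broad size range, and the large droplets carry more hitchhikers, so expect to need several rounds and lower the DNA input as diversity falls.

Start with about 2% PEG-based fluorosurfactant in HFE-7500, using two to three volumes of oil per volume of mix. Keep everything cold while emulsifying, fix the tube type, speed and time, and check droplet size under a microscope before and after six hours at 30 °C. Break the emulsion with perfluorooctanol and recover the DNA with as few PCR cycles as possible. Gel-purify the full-length product each round, because short replicating parasites can quickly take over.

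Before committing the library, run a 1:100 mixture of active and inactive templates at the intended dilution. I'd want around tenfold enrichment or better. This also tests the biggest risk, which is whether a single template makes enough enzyme to support its own replication. Include a reaction without the nucleoside to reveal background from contaminating nucleotides. Once selection works, reduce the substrate or incubation time so that better enzymes keep their advantage.

The chip becomes the better choice if size variation masks modest improvements, particularly in later rounds. At 20 µm you get about 24 million droplets, too few for the starting library but plenty for an enriched pool, and one day a week is enough for that. Save liposomes for testing your best ten or so variants, with a final selection round there if their gains don't carry over. For that round, start with about 30 mol% cholesterol to reduce permeability, since nucleotide products may leak and feed neighboring liposomes despite their charge. Check by loading active and inactive templates separately and seeing whether the inactive population amplifies more when mixed than alone.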